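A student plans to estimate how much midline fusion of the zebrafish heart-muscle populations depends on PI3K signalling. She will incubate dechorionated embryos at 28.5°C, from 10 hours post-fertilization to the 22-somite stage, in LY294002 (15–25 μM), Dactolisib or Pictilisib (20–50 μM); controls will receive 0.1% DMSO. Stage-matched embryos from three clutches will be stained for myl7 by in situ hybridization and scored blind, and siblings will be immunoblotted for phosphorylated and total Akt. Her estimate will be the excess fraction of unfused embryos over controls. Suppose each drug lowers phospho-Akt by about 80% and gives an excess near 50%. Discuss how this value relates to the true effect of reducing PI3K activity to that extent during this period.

Agreement among three chemically distinct inhibitors argues against unrelated off-target effects, but it would not exclude a shared one such as mTOR. LY294002 and Dactolisib inhibit mTOR at concentrations comparable to those that inhibit PI3K, and mTOR complex 2 phosphorylates Akt, so the blot alone cannot distinguish the two. Pictilisib, however, prefers class I PI3K by roughly a hundredfold. Although its bath concentration is high, the remaining 20% of phospho-Akt suggests that effective tissue exposure is far lower and that it inhibits little mTOR directly. If direct mTOR inhibition caused much of the defect, the dual inhibitors should outperform Pictilisib at equal Akt suppression, yet all three give about 50%. Any reduction in mTOR activity downstream of PI3K is properly part of the effect being measured.

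General developmental delay could also leave the heart fields apart, since fusion occurs only shortly before the scoring stage. Matching embryos by somite stage rather than clock time largely removes this problem, and residual mismatch is unlikely to account for half the embryos across three drugs and clutches. Treatment also begins at the end of gastrulation, sparing earlier germ-layer formation.

The excess of about 50 percentage points should therefore be a reasonable estimate of the true effect of this degree of PI3K inhibition during this period, within sampling error and without a large systematic bias. It describes failure to fuse by 22 somites after embryo-wide inhibition, and does not establish whether fusion occurs later or which tissue needs the signal.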